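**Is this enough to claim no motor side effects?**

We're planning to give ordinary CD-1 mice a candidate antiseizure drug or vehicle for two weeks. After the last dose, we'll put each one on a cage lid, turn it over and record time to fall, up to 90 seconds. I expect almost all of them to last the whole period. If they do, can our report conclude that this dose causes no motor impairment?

**Accepted answer**

That would show that treated mice can stay on a lid for 90 seconds. The broader claim needs more, because lid time can miss a substantial deficit.

The known example is genetic. Atp1a3 +/D801Y mice on C57BL/6NCrl don't differ significantly from wild types in lid time, but they fall much earlier from a thin rod. On the lid they are less mobile and sometimes hook their hind paws or wrap their tails, which probably helps them hang on. Your drug may not produce that pattern, so treat it as something to check:

1. Take video that shows all four feet and the tail. Alongside latency, score how much each mouse moves and whether it hooks or wraps. A stopwatch gives a stationary, anchored mouse the same credit as an agile one.

2. If treated mice hold on differently, or most animals finish the trial as you predict, include a rod test. Give the same mice both tasks at comparable times after dosing, with the order balanced and a rest between.

3. Mount a 36-inch metal rod of 3 mm diameter between two posts, 24 inches above padding. Give three trials, ending each by 60 seconds. Start with that complete arrangement, since it changes the support, height and movement demands at once. Your vehicle group will show whether your strain handles it well.

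4. Measure time to fall, hindlimb lifting and progress along the rod. Treat reaching a post as a pass, or your most capable mice could end up with the shortest times.

5. If treated mice fall sooner than controls only on the rod, the lid missed an impairment. That need not be weakness, so add grip meter readings, and run the lid for several minutes to see whether your cutoff hid an endurance difference.

If the groups match in both holding behavior and rod performance, report that neither task detected impairment at this dose. If the rod separates them, report a motor side effect.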